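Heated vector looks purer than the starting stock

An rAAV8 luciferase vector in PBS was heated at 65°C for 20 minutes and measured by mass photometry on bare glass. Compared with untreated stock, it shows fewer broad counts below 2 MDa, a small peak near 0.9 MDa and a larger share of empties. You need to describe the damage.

The cleaner baseline probably reflects stickier capsids. Unheated rAAV8 repeatedly leaves the glass, apparently producing false small events, and heating suppresses this unless the capsids are VP3-only. Neither buffer nor untreated stock is therefore a valid subtraction baseline.

Display negative masses for both samples and calculate U = unbinding/(binding + unbinding) from mirrored capsid windows. Expect a drop from somewhat under half to near zero. If counts within 2 MDa on both sides of zero also drop, suspect background, but do not subtract one side from the other. Assign fragments only if sedimentation velocity at 230 and 260 nm shows slower species.

Repeat after nuclease digestion. Loss of the 0.9 MDa peak identifies DNA, and a shift from full to empty suggests tethered genomes.

Require empty/(empty + full) to exceed the mean plus three standard deviations of a verified full-only control. Because full capsids may be lost preferentially, claiming ejection takes verified empty-free stock or an internal standard. Check for aggregates by comparing absorbance before and after low-speed centrifugation.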